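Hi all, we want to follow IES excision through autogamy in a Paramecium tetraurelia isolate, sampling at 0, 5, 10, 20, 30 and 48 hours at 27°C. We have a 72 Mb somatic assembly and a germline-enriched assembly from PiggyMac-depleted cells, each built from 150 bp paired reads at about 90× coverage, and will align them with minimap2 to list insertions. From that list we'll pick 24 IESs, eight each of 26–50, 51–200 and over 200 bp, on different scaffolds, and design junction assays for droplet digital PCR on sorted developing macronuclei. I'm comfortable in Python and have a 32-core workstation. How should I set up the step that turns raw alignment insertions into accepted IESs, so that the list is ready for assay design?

I first want to know what besides IESs could differ between these assemblies. PiggyMac depletion is usually done by feeding, which brings bacterial and plasmid DNA, but those contigs won't have somatic sequence on both sides of an insertion. The depleted cells also contain old macronuclear fragments, so the assembler may sometimes have chosen the excised form. That loses candidates, as does short-read assembly of long repeats, but I need only 24 from tens of thousands. Assembly errors could invent insertions, although 90× reads let me test each junction directly.

Then there is the aligner, which chooses a position for each gap as well as finding it. An IES lies between two TA dinucleotides, one of which remains after excision, so several placements score identically, and more do when the flanking repeat is longer. Minimap2 knows nothing about TA. If I tested the ends exactly as reported, I would risk rejecting real IESs or misplacing their boundaries. Sliding each gap through its equivalent positions solves that cheaply. The longer TAYAGYNR end consensus is too degenerate to require, so it should only break ties.

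Could the remaining ambiguity spoil an assay? Equivalent placements give exactly the same retained and excised sequences, so oligos designed against those two sequences are unaffected. Truly alternative boundaries give different products, and I can recognise the common ones in the somatic reads.

I'm confident that a conventional filter built around this normalisation will do. I'd run minimap2 with -cx asm5 --cs, using the somatic assembly as reference, and extract insertions of at least 26 bp with no Ns and roughly 150 bp of unique, well-aligned flank on each side, free of other insertions. In Python, I'd enumerate every equivalent placement and accept a candidate if one begins with TA and is immediately followed by TA, and deleting it reproduces the somatic sequence exactly. Length then includes one TA. I'd require, as a starting threshold, ten germline reads across each boundary and ten somatic reads across the excised junction, with negligible somatic retention or alternative joining. Finally, I'd export coordinates, placement range, read counts and both allele sequences, and pick the best eight per size class on different scaffolds.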